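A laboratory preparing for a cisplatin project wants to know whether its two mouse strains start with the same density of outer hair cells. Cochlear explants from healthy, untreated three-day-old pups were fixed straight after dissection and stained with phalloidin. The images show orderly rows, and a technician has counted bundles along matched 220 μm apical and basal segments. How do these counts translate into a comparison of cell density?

Start with what produces a count. Let N be the number of cells with both a body and a bundle, and R the number of bundles left without a body. A surface image gives B = N + R. Writing d = R / B, we obtain N = B × (1 − d).

For two strains, it follows that N₁ / N₂ = (B₁ / B₂) × (1 − d₁) / (1 − d₂).

The last factor matters when an injury separates bundles from bodies more often in one group. Cisplatin can do that, which is why exposed cultures need a body confirmed under each bundle with myosin VIIa. These explants, however, came from untreated pups and went directly into fixative. No drug has acted on them, so d is effectively zero in both strains and N = B.

The existing counts therefore answer the question. Multiply each by 100 / 220 to obtain outer hair cells per 100 μm. Average the ears from each pup, then compare strains separately at the apex and base, giving each difference with its confidence interval. No additional stain is needed.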